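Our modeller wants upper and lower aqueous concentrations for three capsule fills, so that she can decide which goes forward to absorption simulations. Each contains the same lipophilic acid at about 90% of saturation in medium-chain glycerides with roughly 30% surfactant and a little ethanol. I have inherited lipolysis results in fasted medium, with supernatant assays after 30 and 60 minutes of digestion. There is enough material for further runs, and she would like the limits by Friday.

I cannot take her limits from those two times, because both extremes may come earlier. Before digestion, fine droplets stay in the supernatant, so nearly the whole dose can count as aqueous. Within minutes of adding enzyme, much of it can move into dense oil and precipitate, then partly return. A fill that recovers well could look safest despite having the deepest trough.

My first job is a pilot for each fill at its intended loading and enzyme activity. I will sample during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion, adding an earlier point because she needs a true lower limit.

In the main runs, I will draw the high sample just before adding pancreatin and the low sample at the pilot's minimum. If there is no time for pilots, I will use about 5 minutes. Lipase inhibitor must go in immediately, or the sample will keep changing.

Every tube gets the same spin, at 9,800 g and 37 °C for 15 minutes. I must keep the pipette clear of the drug-rich oil just above the pellet. I will also assay uncentrifuged aliquots and calculate percent aqueous as 100 × aqueous concentration / total concentration, correcting for enzyme and titrant volumes. Since the loadings may differ, I will compare fills by absolute concentration.

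The high result should approach the total, with the low well beneath it. If not, I will revisit the time course, since relabelling cannot recover a missed extreme. Any later switch to a lipophilic salt at roughly 10% by weight or more needs another look, because it may oil out during dispersion.

The evidence for this timing covers only one acid and its salts, so my pilots matter. I will also tell her that these limits include drug in droplets and micelles and need not predict free concentration or flux.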